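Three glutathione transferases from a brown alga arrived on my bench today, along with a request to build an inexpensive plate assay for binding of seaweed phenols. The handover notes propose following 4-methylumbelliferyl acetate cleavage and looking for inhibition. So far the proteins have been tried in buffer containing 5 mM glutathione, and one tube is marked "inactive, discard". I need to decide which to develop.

I am keeping that tube, because nobody has tried it without glutathione. Some fungal class A enzymes cleave this ester slowly alone yet show nothing once glutathione is added, while their relatives speed up. Overlapping sites are the likely reason, though that is inferred from kinetics. I cannot assume algal proteins do the same, so I will test all three.

Each gets wells with zero and 5 mM glutathione, using 2 µM enzyme and 200 µM ester in 30 mM Tris-HCl, pH 8.0. Glutathione breaks down the ester too, so I need two enzyme-free blanks. I will follow emission at 460 nm, with excitation at 355 nm, for an hour. Clearly outrunning the corresponding blank in either condition earns a pass.

A faint rate could be contaminating esterase, so I want a quiet mock purification and more than one product molecule per enzyme. If the glutathione-free reaction survives those checks, it becomes my binding reporter. I will vary ester and phenol, correct for quenching with product standards, and compare competitive and noncompetitive fits.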